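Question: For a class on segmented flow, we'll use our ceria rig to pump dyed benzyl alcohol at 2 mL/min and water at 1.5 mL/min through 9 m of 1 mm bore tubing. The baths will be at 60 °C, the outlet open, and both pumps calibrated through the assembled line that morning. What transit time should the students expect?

Best answer: Inaccurate pumps are the usual worry, but your fresh calibration covers that.

You are also heating a volatile carrier in an open line, and dividing volume by flow only works if the fluids keep roughly their inlet volume. In a ceria synthesis at 120 and 180 °C, they don't. There the water is deliberately allowed to boil, which probably drives the droplets onward and prevents clogging, but also invalidates the calculated time.

That takes a boiling carrier, and at 60 °C your two liquids are well short of boiling, even together. Use the ordinary formula, πr²L/Q. The tube holds about 7.1 mL and receives 3.5 mL/min, so the dye should arrive after about two minutes.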